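Between the two liquid layers of a phenol extraction lies a film containing proteins crosslinked to RNA by ultraviolet light. Free protein collects there too, especially when crosslinked complexes are present. A separately extracted, unirradiated control therefore misses some background, and RNA binding is exaggerated.

Estimates of maximum glycolysis from acidification can also run high. After the drugs used in that assay, even sugar-free cells give a reading, probably from another acid source or overestimated acidification. A cell-free blank misses it. Both totals contain something that the obvious control fails to reproduce.

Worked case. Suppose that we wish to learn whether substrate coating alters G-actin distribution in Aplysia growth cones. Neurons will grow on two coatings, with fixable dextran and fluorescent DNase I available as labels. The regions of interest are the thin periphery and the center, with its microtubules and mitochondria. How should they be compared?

Staining is another such total, and subtracting the empty field leaves any extra binding inside the cell untouched. Filament pointed ends and mitochondria bind DNase I, adding to the monomer signal as free protein adds to the film. Limited observations place this residue mainly in the center, so DNase I/dextran probably understates peripheral enrichment. A coating that moved organelles might even appear to move monomer.

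The protein problem is handled by mixing labeled samples before extraction. Here the control needs different handling, so it runs alongside, like a sugar-free well. For each coating, fix about a dozen cones first. Extract a dozen living sisters for 3–5 minutes in osmotically matched stabilizing buffer with 1% Triton, phalloidin and taxol, then wash and fix. Stain and image identically. Calculate each region's residual fraction, f, as extracted over fixed-first DNase I intensity. Multiplying the dextran-normalized ratio by (1 − f) estimates soluble actin, but is unvalidated, so report f and the uncorrected ratios too.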